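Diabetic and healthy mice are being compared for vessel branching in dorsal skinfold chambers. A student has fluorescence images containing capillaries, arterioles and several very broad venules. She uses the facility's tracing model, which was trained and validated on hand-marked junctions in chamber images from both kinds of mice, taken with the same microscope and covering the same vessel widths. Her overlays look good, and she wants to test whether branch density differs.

**When can a good overlay conceal greatly inflated branch counts?**

This can happen when a model trained on chick membrane and fundus photographs meets chamber fluorescence images. It may trace thick vessels as meshes and count forks repeatedly.

**Does that concern apply here?**

It does not. Her model was trained and its junctions were validated on this image type, including equally broad venules.

**How should she proceed?**

She should use the automated counts with routine quality control, divide by imaged area, average within each mouse and compare the groups as usual.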